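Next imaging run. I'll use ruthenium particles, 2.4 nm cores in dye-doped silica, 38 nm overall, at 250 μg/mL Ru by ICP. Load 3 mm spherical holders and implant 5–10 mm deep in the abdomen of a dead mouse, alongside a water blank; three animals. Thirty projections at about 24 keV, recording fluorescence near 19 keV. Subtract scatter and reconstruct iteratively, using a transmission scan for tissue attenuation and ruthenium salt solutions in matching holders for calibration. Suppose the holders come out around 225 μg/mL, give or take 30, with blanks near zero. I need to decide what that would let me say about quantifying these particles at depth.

If this result were misleading despite clean blanks and good calibration, the cause would probably be something that distinguishes the particles from the salt standards. The obvious candidate is silica absorbing the outgoing fluorescence. At 19 keV, its attenuation coefficient is roughly 6 per centimetre, and the shell is about 18 nm thick, so it removes about one photon in 100,000. A 10% loss would need nearly 0.2 mm of solid silica.

Neighbouring particles add more material. With only one core per particle, the suspension could contain roughly 150 mg/mL silica, costing several percent, up to about 10%, across the incoming and outgoing paths. Multiple cores per particle would reduce this, and the transmission scan should capture much of it. It could contribute to a small shortfall but would not overturn the measurement.

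Tissue attenuation is much larger. With rough coefficients of 0.55 per centimetre going in and 0.85 coming out, paths of 5–10 mm each way leave about a half to a quarter of the signal. The transmission correction addresses this, provided it is scaled to 19 keV for the outgoing path. Omitting the correction would give roughly 60–125 μg/mL, far below the supposed result. A gross error would have to be cancelled by a similarly large error in the ICP value, an unlikely coincidence given that the salt calibration is independent.

The result would support quantification of these particles at 5–10 mm depth in mouse tissue, with about 90% recovery and a spread of about 13%. With three animals, 225 ± 30 μg/mL does not establish a real bias from 250, and no shell correction is warranted. The claim applies to 3 mm sources at this concentration in a motionless animal; detection limits, diffuse uptake and performance in living mice would need their own measurements.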